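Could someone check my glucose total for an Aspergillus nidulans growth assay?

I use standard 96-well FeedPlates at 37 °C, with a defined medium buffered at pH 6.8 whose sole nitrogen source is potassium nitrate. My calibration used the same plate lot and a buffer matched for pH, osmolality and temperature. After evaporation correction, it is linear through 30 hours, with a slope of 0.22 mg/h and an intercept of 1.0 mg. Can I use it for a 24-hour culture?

Yes, you can. A matched buffer misleads when standard plates are calibrated without ammonium and then used with it. Ammonium at about 20 mM or more roughly halves measurable glucose delivery, possibly through a reaction inside the silicone. Your only nitrogen source is potassium nitrate, which causes no such reduction, so that mismatch is absent.

You have matched the other conditions, used the same plate type and stayed within the calibrated period. Apply your line as it stands: glucose = rate × time + intercept = 0.22 × 24 + 1.0, or about 6.3 mg per well. Allow roughly 10% variation between wells.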